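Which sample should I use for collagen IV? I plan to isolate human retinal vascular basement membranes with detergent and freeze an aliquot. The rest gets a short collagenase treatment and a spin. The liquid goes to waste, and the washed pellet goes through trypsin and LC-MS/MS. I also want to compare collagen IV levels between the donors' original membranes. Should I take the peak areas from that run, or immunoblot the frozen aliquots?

Peak areas reflect only the material that reaches the instrument. Collagen IV stays a leading signal in these membranes after collagenase and trypsin when the whole digest is analyzed, and in that case it would be a mistake to write it off.

Your liquid goes to waste, however, and takes the released collagen IV with it. The ordinary expectation that collagenase treatment depletes collagen therefore holds for your pellet. Its peak areas describe what was left behind and cannot stand for the original membranes. Immunoblot the frozen aliquots, with matched loading across donors.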